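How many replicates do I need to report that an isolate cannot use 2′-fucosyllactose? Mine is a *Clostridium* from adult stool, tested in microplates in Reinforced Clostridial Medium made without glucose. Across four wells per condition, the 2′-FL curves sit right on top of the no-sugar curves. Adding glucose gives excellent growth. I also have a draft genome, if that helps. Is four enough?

More wells won't help, because that broth can mask 2′-FL use despite excellent glucose growth. Run it alongside yeast-Casitone medium for 48 hours, with and without 1% 2′-FL, and check sugar disappearance by thin-layer chromatography against uninoculated broth. Loss plus extra growth or acid in either means use. The evidence is narrow, so yours may remain negative. If it does and carries a GH95 fucosidase, check for both a secretion signal and a fucosyllactose transporter before trying more media. Either points towards a medium problem, but the gene alone doesn't.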